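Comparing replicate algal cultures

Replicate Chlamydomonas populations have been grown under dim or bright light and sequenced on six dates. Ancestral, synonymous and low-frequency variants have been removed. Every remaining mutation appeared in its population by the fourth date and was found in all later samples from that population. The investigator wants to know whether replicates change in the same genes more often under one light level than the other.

Begin by checking on how many dates each mutation was detected, because this decides whether the gene lists can be used as they stand. Mutations seen on just one date tend to add genes that no other replicate shares. They lower similarity, and a treatment with more of them can look less repeatable even after a frequency cutoff. Such data need analysing with and without those mutations.

Here every mutation was found on at least three dates. Requiring two detections would remove nothing, so the ordinary comparison is right.

List the mutated genes in each population. For each pair within a light level, calculate the Jaccard index, which is the number of genes mutated in both divided by the number mutated in either. Average within each light level and take the difference. To test it, repeatedly shuffle the light labels among whole populations and recalculate, since pairs that share a population are not independent. Report the difference with its P value, and read it as a comparison of lasting parallel change.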